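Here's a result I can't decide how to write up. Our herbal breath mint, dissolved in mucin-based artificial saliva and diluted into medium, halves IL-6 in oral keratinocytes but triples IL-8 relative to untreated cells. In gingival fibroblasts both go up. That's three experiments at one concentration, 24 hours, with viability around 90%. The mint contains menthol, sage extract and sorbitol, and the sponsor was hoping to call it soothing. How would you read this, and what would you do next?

I'd suspect the saliva first, and untreated cells don't control for it. Saliva containing mucin and enzymes can produce this whole pattern by itself with normal viability, though the response depends on the recipe and cells. So far, you can't call the mint either irritant or "soothing".

First, test saliva alone against medium in both cell types at 1, 2.5, 5, 10 and 20%, plus your working dilution. Use the highest percentage that keeps both cytokines within control variability, or dissolve the mint directly in medium. Mucin often carries endotoxin, but dropping it may not help, because even salt-only saliva can raise keratinocyte IL-8.

Then compare four or five mint concentrations with a matched blank, holding saliva constant. Sample at 6 and 24 hours, and include an osmolality-matched sorbitol control. If an effect remains and sorbitol reproduces it, suspect osmotic stress. Otherwise, test menthol and sage separately. Also spike IL-6 standard into mint-containing medium to check that the fall isn't assay interference.

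To explore soothing, stimulate cells with about 1 ng/mL IL-1β and see whether the mint reduces their response. The claim itself would need evidence from users.

For now, I'd write: "At the single concentration tested, the mint and saliva preparation halved IL-6 and tripled IL-8 in keratinocytes, and increased both in fibroblasts, relative to untreated cells (24 hours, three experiments, viability about 90%). Without a saliva-only control, these changes cannot be attributed to the mint."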